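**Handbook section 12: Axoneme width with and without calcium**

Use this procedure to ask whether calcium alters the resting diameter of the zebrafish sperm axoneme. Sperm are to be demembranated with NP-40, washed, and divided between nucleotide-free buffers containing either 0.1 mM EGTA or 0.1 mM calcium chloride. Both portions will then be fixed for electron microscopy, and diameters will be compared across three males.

1. Make both buffers as described. ATP above 50 µM reduces reactivation of demembranated zebrafish sperm, particularly in calcium, when the aim is to restart beating. These washed axonemes receive no nucleotide and are measured at rest, so that problem cannot arise.
2. Incubate both portions equally long, so that timing does not differ between treatments.
3. Fix and section them together, because processing affects dimensions.
4. Measure circular cross-sections, since oblique cuts exaggerate width.
5. Report the calcium-minus-EGTA difference for each male, because the animal is the replicate.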